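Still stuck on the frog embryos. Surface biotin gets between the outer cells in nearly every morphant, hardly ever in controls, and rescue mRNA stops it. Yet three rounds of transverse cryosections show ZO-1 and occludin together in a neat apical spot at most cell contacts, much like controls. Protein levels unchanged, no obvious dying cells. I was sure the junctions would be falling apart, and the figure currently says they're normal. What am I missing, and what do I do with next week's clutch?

Your results can both be right, and my first suspicion is small breaks that transverse sections miss. A section crosses each junctional belt at one point, so a mostly intact belt usually gives a neat spot, while one gap can admit biotin.

Next week, stain whole embryos and image the outer epithelium en face, using shallow confocal stacks of stage-matched controls, morphants and rescues. Aim for about ten embryos each, with a lineage tracer. Do your usual biotin labeling first, then detect it alongside ZO-1 and occludin. Score breaks per junction length blind, treating each embryo as a replicate, and ask whether biotin entry coincides with them.

Look particularly at three-cell vertices and dividing cells. Leaks at vertices would point toward tricellulin or angulin-1, while leaks at furrows suggest failed sealing during division. If belts are continuous but leak along their length, examine claudins, since ZO-1 and occludin can localize normally without a good seal.

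If fixed views show nothing, the breaks may be transient. Live imaging with tagged ZO-1 and the zinc-based barrier assay ZnUMBA is the next step, with freeze-fracture EM as a fallback for strand defects.

For now, change the figure to say that barrier function is impaired while ZO-1 and occludin remain apically localized at most contacts in transverse sections. The rescued leak is already a good result.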